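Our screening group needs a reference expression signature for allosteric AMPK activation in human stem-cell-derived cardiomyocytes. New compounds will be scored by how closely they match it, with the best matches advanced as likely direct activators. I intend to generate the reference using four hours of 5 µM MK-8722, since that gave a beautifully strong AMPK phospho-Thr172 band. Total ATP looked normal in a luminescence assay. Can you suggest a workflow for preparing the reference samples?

Build the reference at the lowest concentration that strongly phosphorylates ACC and raptor while Thr172 stays near its resting level. This will probably be no more than about 1 µM. At a few micromolar, half or so of the Thr172 response can depend on AMP sensing, and higher doses can compromise respiration. A signature made at 5 µM could therefore reward compounds that disturb mitochondria. Normal ATP offers limited reassurance, because activated AMPK helps to buffer its loss.

To locate the right concentration, expose the cardiomyocytes to half-log steps between 0.1 and 10 µM for four hours in screening medium, and blot all three phosphosites. Carry DMSO and phenformin through both the blots and the expression profiling, so you also have an energy-stress signature for comparison.

Your bright Thr172 band might partly reflect protection from dephosphorylation, so it cannot settle the mechanism. Confirm that oxygen consumption is preserved at the dose you select before banking RNA. The window is known for only a few cell types, and each new compound will need its own titration.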